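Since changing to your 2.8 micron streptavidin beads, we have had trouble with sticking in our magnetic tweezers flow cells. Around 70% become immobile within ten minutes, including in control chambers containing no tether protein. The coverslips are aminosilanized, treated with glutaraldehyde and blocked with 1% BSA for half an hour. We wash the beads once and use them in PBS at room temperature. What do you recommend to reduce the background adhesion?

We recommend quenching the surface before blocking. The likeliest cause is leftover aldehyde reacting with streptavidin on the beads, which a short BSA block may not prevent. After coupling your tether protein or anchor ligand, apply 100 mM ethanolamine or Tris at pH 8 for 30 to 60 minutes. Then block with 1% biotin-free BSA for at least two hours, or overnight at 4 °C.

Ordinary adsorption in plain PBS is the next suspect. Wash the beads three times, rotate them for an hour in PBS with 1% BSA and 0.05% Tween 20, and keep 0.1% BSA and the Tween in your running buffer. These beads settle quickly, so allow just one or two minutes for binding before flushing gently and applying about 1 pN to lift them off the glass.

To separate the causes, compare four tether-free chambers with quenching alone, the bead and buffer changes alone, both, and neither. Count the beads that lift under the magnet after ten minutes. If sticking persists, try 300 mM NaCl. Improvement suggests attraction to exposed aminosilane, which an additional block with biotin-free casein can help mask.

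The fallback is to replace glutaraldehyde with a 5 kDa PEG NHS ester coating (mPEG-SVA), including about 1% functional PEG for your anchor. If the beads also clump in suspension, please send us the lot number.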